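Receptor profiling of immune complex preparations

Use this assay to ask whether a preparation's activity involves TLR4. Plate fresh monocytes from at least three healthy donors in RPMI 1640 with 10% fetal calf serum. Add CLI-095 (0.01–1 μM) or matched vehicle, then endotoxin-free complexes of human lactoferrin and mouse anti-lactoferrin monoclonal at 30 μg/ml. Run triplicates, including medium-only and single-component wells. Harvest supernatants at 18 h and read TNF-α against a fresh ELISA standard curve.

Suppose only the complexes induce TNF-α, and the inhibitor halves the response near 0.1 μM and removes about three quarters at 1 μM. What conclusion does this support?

CLI-095, also called TAK-242, enters cells and binds covalently to cysteine 747 in the intracellular domain of TLR4. This prevents the receptor from recruiting its adaptors and blocks both MyD88- and TRIF-dependent signalling. Because it acts on the receptor itself, it leaves the shared downstream machinery available to other stimuli. It typically inhibits TLR4 responses at nanomolar to submicromolar concentrations, with the exact potency depending on the cells, serum and timing.

A fall in TNF-α could in principle reflect injured monocytes or general suppression of cytokine production. For that to explain this result, the compound would have to disable about half the cells' output at only 0.1 μM. That is well below the concentrations at which nonspecific effects would be expected, and even 1 μM is a routine working dose that generally spares viability and responses through other Toll-like receptors. The graded inhibition falls where action on TLR4 predicts, and the matched vehicle accounts for the solvent. General suppression is therefore not a credible explanation.

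The other wells establish what triggers the response. Neither lactoferrin nor antibody is active alone, so the activity depends on complex formation. Because the preparation is endotoxin-free, the TLR4 requirement cannot be assigned to contaminating lipopolysaccharide.

The result supports the conclusion that the complexes induce TNF-α in human monocytes largely through a process requiring TLR4 signalling. The remaining quarter may reflect incomplete inhibition or signalling through another route, such as Fcγ receptors. Since receptors can cooperate, the percentages describe sensitivity to the inhibitor and do not divide the response into independent shares or establish direct binding to TLR4.

Express each donor's background-subtracted response as a percentage of that donor's vehicle control, and record the preparation as substantially TLR4-dependent, with half inhibition near 0.1 μM and about 75% inhibition at 1 μM.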